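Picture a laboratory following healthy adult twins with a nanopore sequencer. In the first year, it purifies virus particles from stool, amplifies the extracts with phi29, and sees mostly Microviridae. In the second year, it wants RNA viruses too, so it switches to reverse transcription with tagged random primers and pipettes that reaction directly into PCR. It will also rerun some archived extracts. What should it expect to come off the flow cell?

You may want to answer that Microviridae will vanish, since nobody made a second strand. But follow the liquid. Multiply the primer concentration by the volume transferred, and divide by the PCR volume. Five microliters at 2 µM into 25 µl leaves up to 0.4 µM of tagged random primer. That is plenty to prime a return strand, and reverse transcriptase can make the first strand from DNA.

That mechanism is unproven, but the practical point is that this preparation recovers single-stranded DNA phages. Predict about as much Microviridae as before, perhaps more. The nanopore cannot undo a preference introduced in the tube.

So pair each archived extract with its own earlier result, tabulate families, and tabulate again without Microviridae and Caudoviricetes. If the profiles match, have you cleared phi29 of bias? You have not, because both preparations may favor the same templates.

Experience is limited and varies between labs, so check yours. Add known amounts of single- and double-stranded DNA before amplification, and see how far each workflow shifts their ratio.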